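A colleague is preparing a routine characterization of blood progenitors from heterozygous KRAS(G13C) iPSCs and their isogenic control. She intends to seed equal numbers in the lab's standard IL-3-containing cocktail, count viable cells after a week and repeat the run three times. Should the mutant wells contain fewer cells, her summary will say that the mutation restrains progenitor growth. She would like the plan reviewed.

Her conclusion would be too broad. These mutants do yield fewer cells than wild type with IL-3, but in SCF plus FLT3L alone they cycle more and die less than wild type. Repeating one cocktail cannot expose that. Results are mixed between labs, so she should check her own pair, expecting the order to flip. She should add SCF/FLT3L wells with and without IL-3 to every run, measure viable number, EdU labeling and Annexin V/7-AAD staining, and write a separate conclusion for each condition.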